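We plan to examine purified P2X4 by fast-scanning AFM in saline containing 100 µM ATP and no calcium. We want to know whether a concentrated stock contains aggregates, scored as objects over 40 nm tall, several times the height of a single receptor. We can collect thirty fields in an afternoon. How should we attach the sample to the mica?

Tip broadening is the usual concern in sizing particles, but it inflates widths, and you are scoring heights.

A subtler issue is that fastening a protein down can interfere with its response to a ligand. On polylysine, P2X4 shows no clear shape change at your ATP concentration, probably because the coating restrains its subunits or soaks up the nucleotide. That may well happen in your sample. It could only mislead you, though, if your score depended on the receptor's conformation, and a single receptor falls far below 40 nm whether it is compact or spread.

So use ordinary poly-D-lysine mica. Coat a freshly cleaved sheet, wash off the excess, adsorb the protein and rinse gently. Then count the tall objects in your thirty fields.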